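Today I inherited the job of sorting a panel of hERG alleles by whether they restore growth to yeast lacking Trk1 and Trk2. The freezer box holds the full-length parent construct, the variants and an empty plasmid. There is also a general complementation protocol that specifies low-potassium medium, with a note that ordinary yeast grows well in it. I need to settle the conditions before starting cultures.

The note tells me nothing useful, since yeast with intact transporters grows on trace potassium. My main decision is how much KCl to supply. The customary 1 mM or less would make every allele look inactive. hERG helps uptake only slightly, probably because yeast's negative voltage keeps it mostly closed, so I need to work just under the host's own growth threshold.

I expect 5–10 mM, but other groups' experience is uneven, so I'll check. I'll run parent and empty plasmid from 0 to 100 mM, including 2, 5, 7.5, 10, 15 and 20 mM. I must use the real assay medium, because ammonium, pH and stray potassium shift the threshold.

After pregrowth at 100 mM and thorough washing, I'll follow induced cultures for four to five days at room temperature. I'll calculate slopes of ln(blank-corrected OD) against time and pick the widest repeatable gap between controls that leaves the empty plasmid almost flat. Only then will I score alleles, including a known dead one, with parallel 100 mM cultures to reveal toxicity.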